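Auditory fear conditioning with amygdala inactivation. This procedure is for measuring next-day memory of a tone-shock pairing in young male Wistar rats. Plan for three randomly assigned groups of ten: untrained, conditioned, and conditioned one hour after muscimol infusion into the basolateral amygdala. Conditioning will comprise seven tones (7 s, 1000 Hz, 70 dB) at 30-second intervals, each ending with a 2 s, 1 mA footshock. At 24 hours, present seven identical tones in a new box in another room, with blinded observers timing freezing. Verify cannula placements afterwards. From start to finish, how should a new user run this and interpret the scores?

Let's imagine we get tidy group differences and good placements, yet draw the wrong conclusion. What could we have missed? Shocked rats might freeze at anything, which an untrained group cannot reveal. To explain our result, that general fear would have to produce most of the freezing in a new box in another room. Some carryover is plausible after seven shocks, but tone responses usually stand well above it, and we can check by scoring the pre-tone period. An unpaired group would be needed only to formally exclude sensitisation to sound.

We might also mistake surgery or infusion effects for drug action. Small infusions rarely cause a large memory deficit, and cannulating everyone and giving the other groups vehicle covers this. Lingering muscimol should contribute little a day later.

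So, with ethical approval and analgesia, we implant bilateral guides, allow about a week for recovery, handle the rats and randomise them. We calibrate sound and shock, then slowly infuse muscimol, typically about 0.3 to 0.5 µg in 0.3 µl per side, leaving the injectors in for another minute. An hour later, we allow two minutes' acclimatisation and deliver the seven pairings at 30-second intervals, with shock occupying each tone's last two seconds. Untrained rats hear the tones without shock. At 24 hours, using a different floor and odour, we record a two- to three-minute baseline and play seven tones without shock. Blinded observers time immobility apart from breathing, and we verify placements using preset exclusion rules.

We express each rat's freezing as a percentage of the 49 seconds of tone and compare it with baseline, also checking early tones because extinction can lower later scores. We expect little freezing in untrained rats, strong freezing in conditioned rats, and markedly less after muscimol. With low baselines, that pattern indicates next-day tone memory whose formation depends on activity in the basolateral amygdala region during training.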